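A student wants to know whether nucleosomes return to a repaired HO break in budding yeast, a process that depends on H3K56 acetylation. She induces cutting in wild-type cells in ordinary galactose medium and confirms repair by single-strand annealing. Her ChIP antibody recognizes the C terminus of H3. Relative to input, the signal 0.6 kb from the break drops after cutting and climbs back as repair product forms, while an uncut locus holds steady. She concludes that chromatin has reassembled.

Question 1. When can ChIP at a repaired break overlook histones that really were deposited?

Answer. This can happen when the readout is H3K56ac per H3. Sirtuins apparently remove that acetyl group quickly enough to leave the ratio roughly unchanged. Seeing a rise then calls for 25 mM nicotinamide and close sampling around the time of repair.

Question 2. Does the student need to repeat her experiment with that inhibitor?

Answer. She does not. Her antibody binds the C terminus of H3 whether or not K56 is acetylated. A histone that loses its acetyl group after deposition is still counted, so deacetylation cannot conceal the occupancy she is measuring.

Question 3. How should she analyze the data, and does her conclusion stand?

Answer. She should calculate H3 IP/input at each locus, divide by the value before induction, and plot the results beside her repair curve. Loss followed by recovery at the break, with a stable control, is the standard evidence for reassembly. Her conclusion is sound as stated.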